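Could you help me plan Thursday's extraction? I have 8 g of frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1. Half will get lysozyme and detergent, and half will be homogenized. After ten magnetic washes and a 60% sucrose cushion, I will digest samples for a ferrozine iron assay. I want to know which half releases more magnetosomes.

Your signal will come from everything digested, including unopened bacteria. Around 90% enzymatic lysis leaves whole cells even after that cleanup, and gives more iron than homogenization, possibly from their trapped crystals and other iron.

Prefer homogenization. To compare the halves, disperse both and count cells using phase contrast plus DNA staining, checking recovery of a known spike. Cell number times the original culture's iron per cell gives their greatest likely contribution. Trust the ferrozine ranking only if that is well below the difference and no clumps could conceal cells. Failing that, extract again mechanically.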